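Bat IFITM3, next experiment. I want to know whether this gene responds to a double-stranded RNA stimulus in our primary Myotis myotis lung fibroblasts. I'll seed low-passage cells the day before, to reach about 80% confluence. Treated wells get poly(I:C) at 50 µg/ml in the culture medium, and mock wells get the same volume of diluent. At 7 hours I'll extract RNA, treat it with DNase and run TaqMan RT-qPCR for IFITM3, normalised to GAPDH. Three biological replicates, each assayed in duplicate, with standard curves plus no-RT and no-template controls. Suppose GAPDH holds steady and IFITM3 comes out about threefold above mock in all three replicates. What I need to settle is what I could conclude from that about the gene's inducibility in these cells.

Let's put treated and mock wells side by side and ask what differs besides the response we want to measure. They share cells, density, diluent and harvest time, so any effects of plating or handling should cancel. The treated wells also contain a good deal of synthetic RNA, and some could survive extraction and DNase treatment. That might inflate the measured RNA concentration or compete in reverse transcription. However, most leaves with the medium, and GAPDH would reveal a substantial loss of input or efficiency. To manufacture our result through normalisation, the reference signal would have to fall about threefold, or 1.6 cycles, and it has held steady.

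Next we can ask whether the amplification errors cancel. IFITM3 and GAPDH needn't amplify equally well, but we compare each with itself across treatments, and the standard curves let us correct for efficiency. A modest error would shift the estimate a little without turning no change into threefold. The DNase step and no-RT controls cover genomic DNA, including any processed pseudogenes.

Then there is the identity of the transcript. IFITM paralogues are similar, and a cross-reacting one would not cancel if it responded differently. But TaqMan requires two primers and a probe to match, so an assay designed against distinguishing M. myotis sequence should be selective. That is worth confirming by alignment, though nothing here suggests a failure.

We can therefore conclude that IFITM3 mRNA is inducible by poly(I:C) in these fibroblasts, rising about threefold at 7 hours with 50 µg/ml in the medium. That is a credible response for a gene that often has appreciable basal expression. It needn't be the maximum, and it leaves open which sensor is involved, whether secreted interferon mediates the rise, and whether protein follows. None of those questions weakens the finding of inducibility.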